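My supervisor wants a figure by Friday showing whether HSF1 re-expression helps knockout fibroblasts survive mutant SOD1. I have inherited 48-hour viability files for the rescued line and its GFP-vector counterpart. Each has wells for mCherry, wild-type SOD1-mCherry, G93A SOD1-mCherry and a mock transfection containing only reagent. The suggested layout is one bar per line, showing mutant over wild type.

A quick pair of bars could say that HSF1 does nothing even if it keeps many cells alive. If both SOD1 proteins harm the knockout equally and neither harms the rescue, both bars will sit at one. I cannot assume that even mCherry is harmless in cells short of chaperones and already expressing GFP.

I will therefore start with three bars per line, each showing a construct's viable fraction divided by that line's mock value. I will select mCherry-positive events in transfected wells, omit that gate for mocks, and then check that uniform gating tells the same story. The raw mock values need a look too, as the reagent might hit one line harder.

If mCherry stays around one in both lines, I can reasonably normalise to it. If it drops, all six bars stay on the mock scale. There is too little evidence to predict which I will see.

Control bars that recover with HSF1 would point to broad protection against overexpression. I will call an effect G93A-specific only where mutant and wild type actually separate.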